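In a pooled inducible screen for transcription factors that drive stem cells to differentiate, waiting several days loses some strong hits. Many potent factors shift the transcriptome within 24 hours of induction, some within 12. Cells carrying some of them then dwindle, and a few factors are barely detectable by day 3 or 5. Harvesting that late yields fewer hits than harvesting at day 1, even though most of the library is still detected. This happens in mouse embryonic stem cells kept in serum and LIF. Watch for it whenever cells that change fate share a culture with fast-growing cells that do not, especially if known strong factors are scarce in your data.

Potent factors often lower net cell growth and raise cell death, while weak factors have little effect on either. The cells you want are therefore at a disadvantage in the pool. A likely explanation is differentiation itself, possibly with slower division, although toxicity from overexpression could also account for the loss.

1. Take the main harvest, or the only one, about 24 hours after induction. Score each factor by how far its cells' transcriptomes have moved from those of control cells.

2. Add a later harvest if you need slower responses, because day 1 does not capture everything. Fosl1 and Fosl2, for example, noticeably activate lineage markers by day 3 rather than day 1. Later harvests still yield many hits, and 72 hours is a workable choice, though not known to be the best.

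3. Report each factor's cell count beside its score at every harvest. Keep early hits that later disappear, and retest them individually. Too few cells at a late harvest does not mean that a factor is inactive.

4. If you need to know whether a change lasts, test that separately in individual lines. One workable way is to induce for three days, withdraw the inducer, and profile at day 7 alongside uninduced and continuously induced cells.

Both the speed of the response and the loss may differ with other cell lines, induction systems, libraries or media, so check before assuming that a late harvest is safe. Grow two or three strong lines and one weak line with and without inducer in your own medium, and measure live cell counts and a few pluripotency and lineage markers at 24 and 72 hours. If markers shift by 24 hours and the strong lines fall behind by 72, make day 1 your main harvest; otherwise, keep a later one.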